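When Aspergillus niger secretes manganese peroxidase, hemoglobin raises activity many-fold, even in a ΔprtT host, which lacks a major protease regulator. In that host, heme-free soy protein at 5 g/L or skim milk at 7.5 g/L matches or beats 2.5 g/L hemoglobin, while autoclaved hemin does nothing. A hemoglobin boost therefore does not show that the fungus is short of heme. Serum albumin at 5 g/L gives only about half the activity obtained with hemoglobin, and more does not help. Using it as the sole protein control can wrongly point to heme limitation.

Hemoglobin's benefit likely comes from its protein rather than its heme. One untested explanation is that added protein diverts residual proteases. It may instead feed the fungus slowly and alter culture pH or growth. The procedure is the same either way.

1. Prepare a 50 g/L stock of soy protein or skim milk and autoclave it at 121 °C for 15 minutes.
2. Add soy to 5 g/L or milk to 7.5 g/L in place of hemoglobin. Soy is far cheaper than hemoglobin, but soy and milk are variable mixtures that can complicate purification.
3. When using hemoglobin as a benchmark, sterilize it through a 0.2 μm filter, because autoclaving it more than halves the resulting activity.

Results differ between labs, so check your own strain. Grow triplicates with no supplement, 2.5 g/L filtered hemoglobin, 5 g/L soy, 500 mg/L fresh unautoclaved hemin, and soy plus hemin. Assay on days two and four. Hemoglobin and hemin can mimic peroxidase, so subtract readings from the untransformed host grown in each medium. If soy matches or beats hemoglobin's gain, use it, adding hemin only if that helps further. Otherwise, use the best-performing supplement. If nothing helps, examine expression and secretion. This selects a supplement without explaining why.

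The substitution is established for this enzyme in one ΔprtT strain, in shake flasks with maltose and casamino acids. Do not assume it carries over to hosts with intact prtT, other peroxidases or bioreactors. Hemin does help in some A. niger cultures, and its failure may reflect poor solubility or uptake rather than ample heme.

Supply heme when the host cannot make enough, as in a heme-synthesis mutant, or when reconstituting the enzyme in vitro. Keep filtered hemoglobin when you need a single identified protein supplement. Otherwise, start with soy or milk before investing in heme supply.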